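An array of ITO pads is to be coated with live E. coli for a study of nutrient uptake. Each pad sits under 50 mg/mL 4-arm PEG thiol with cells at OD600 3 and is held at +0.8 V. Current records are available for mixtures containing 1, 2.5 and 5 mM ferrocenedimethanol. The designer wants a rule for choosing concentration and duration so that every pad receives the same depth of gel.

Most people would first equalize Q = ∫I dt. However, charge counts mediator oxidations, whatever happens afterward.

For a one-electron mediator, oxidant is supplied per unit area at S = I/(FA), where F is Faraday's constant and A is electrode area. Suppose cells reduce it again at a rate R per unit area. Crosslinking then scales roughly with S − R. Integrating over time t gives:

oxidant available per unit area ≈ Q/(FA) − Rt.

At equal charge, the slower run loses more. Dilute mediator limits S, and when R nearly equals S, waiting produces charge but almost no gel. This balance is qualitative, since diversion by cells is inferred.

The rule is therefore to secure supply first. With E. coli, expect little growth below about 2 mM, even at modest cell densities. Locate your own boundary by depositing at 0.5–5 mM for 10–120 s with cells present and plotting confocal thickness against charge for each concentration. Choose a concentration safely above those with flat curves, normally 5 mM, and only then adjust duration.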